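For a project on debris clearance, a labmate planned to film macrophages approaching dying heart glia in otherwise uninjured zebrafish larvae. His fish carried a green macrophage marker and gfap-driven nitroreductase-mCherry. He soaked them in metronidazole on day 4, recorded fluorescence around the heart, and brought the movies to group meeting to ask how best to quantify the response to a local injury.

Our review concluded that the injury was probably widespread, because soaking also exposes central glia, whose death could affect macrophage behavior. He should instead inject metronidazole into the caudal vein, letting delivery provide the selectivity his promoter lacks. The heart encounters the drug before body-wide dilution, while even accessible neural tissue may get an ineffective dose. He should find the smallest dose that lowers cardiac mCherry relative to vehicle injections and verify that retinal signal holds steady. Sparing is only lightly documented, so calling the injury local also requires inspecting brain, spinal cord and gut.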